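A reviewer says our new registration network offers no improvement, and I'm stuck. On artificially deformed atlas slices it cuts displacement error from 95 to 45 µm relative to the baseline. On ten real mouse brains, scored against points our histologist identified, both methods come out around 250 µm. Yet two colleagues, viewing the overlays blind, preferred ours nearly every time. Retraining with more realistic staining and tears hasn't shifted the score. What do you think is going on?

My best bet is that error in the reference landmarks is hiding a real improvement. Synthetic deformations have exact ground truth, whereas hand-placed points carry uncertainty in both tissue and atlas. Independent errors add roughly in quadrature, so 240 µm of landmark error would turn 95 and 45 into about 258 and 244. That would also explain the blind preference and why retraining changed nothing.

To check, reslice the atlas at your usual cutting angle and spacing, and deform it with saved transforms. Have your histologist mark this stack blind, choosing sections herself, and run both methods on it. Score all three against the known mapping, which exposes consistent mistakes that re-marking misses. If her error approaches 250 µm, the real score can probably barely separate the methods. A second person's blind marks on three real brains make a useful cross-check. Meanwhile, plot both methods' residual vectors. If they miss each point in the same direction, the error lies in something they share, possibly her marks.

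Should her error be much smaller, examine the shared steps, especially section position and cutting angle, which a 2D warp cannot repair, then pixel size and coordinate origin. If those are sound, the reviewer may be right, as simulations are optimistic and a network can make more convincing overlays without improving anatomical correspondence.

For the response, give simulated annotator, algorithm and combined errors beside the real scores. Don't subtract her error from those, since the conditions differ. Rescore both methods against consensus points on sharply defined structures, adding boundary distances for independently outlined regions. Report paired differences per brain with confidence intervals, annotator agreement and the blind preference counts. If it's still a tie, limit your accuracy claim to synthetic data.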